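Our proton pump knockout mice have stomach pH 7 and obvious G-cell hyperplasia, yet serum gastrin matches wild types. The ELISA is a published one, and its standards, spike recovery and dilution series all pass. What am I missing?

My best bet is that the ELISA isn't seeing the gastrin your mice make. With that phenotype, it should be several times higher, so your knockouts are effectively a positive control that the run has failed. Even a published kit can miss high mouse gastrin if it was designed for humans. Your checks show that the assay measures its own calibrator in serum, but don't establish what the endogenous signal is, since a cross-reacting substance can also dilute linearly.

Ask about the epitope and calibrator. Mouse and human gastrin differ, and a G-17-specific or precursor-directed assay can miss much of the circulating hormone. You want an antibody to the amidated C-terminus that detects G-17 and G-34, sulfated or not, with little CCK cross-reactivity.

The quickest decisive test is to send about five sera per genotype for a mouse-validated radioimmunoassay with that specificity. In house, try independently sourced mouse gastrin and serum from mice known to have high gastrin, or from wild types given omeprazole for several days with acid suppression confirmed. If the kit can't clearly separate those sera from matched normal controls, switch to the radioimmunoassay.

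Next comes loss before the plate, which a freshly added spike won't reveal. Compare stored serum with fresh EDTA plasma, spun cold and frozen once at -80°C. Feeding can also raise wild-type values and narrow the gap, so fast both groups equally for that bleed.

If a mouse-validated assay on fresh samples still shows no difference, measure amidated gastrin and progastrin in antral extracts. Abundant precursor with little product suggests faulty processing, while plentiful mature peptide points towards impaired secretion.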